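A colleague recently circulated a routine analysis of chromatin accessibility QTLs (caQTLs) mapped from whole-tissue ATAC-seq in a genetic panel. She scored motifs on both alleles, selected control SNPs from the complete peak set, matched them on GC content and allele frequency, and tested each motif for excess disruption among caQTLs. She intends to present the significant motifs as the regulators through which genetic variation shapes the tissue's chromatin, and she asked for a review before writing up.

Her analysis is suited to factors active throughout the tissue, and she should keep it for that purpose. However, the tissue contains several cell types. A factor working in just one affects a small share of peaks, and its enrichment is diluted by unrelated caQTLs and nonfunctional motif matches elsewhere. Her matching does not address this. I recommend the following additions.

1. She should obtain single-cell ATAC data from the same tissue and stage. An independent atlas will do, since it supplies only regions.

2. She should define a region set for each cell type or state. If differentiation is continuous, she can fit a topic model and threshold the region probabilities, checking that retained regions are open in the expected cells. Batch topics should be discarded and broadly accessible regions kept as separate sets.

3. Within each set, she should compare the caQTLs with tested, non-associated SNPs from that same set. This is the essential change. Reusing her tissue-wide controls would mistake a cell type's ordinary motif content for genetic effects.

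4. She should calculate delta as the motif score of the more accessible allele minus that of the less accessible allele. An absolute delta above 2 is a starting definition of alteration, to be varied for her scoring scale.

5. She should run Fisher's exact test on caQTL versus control and altered versus unaltered, correct across all motif and set combinations, and group redundant motifs. Specific hits may involve only dozens of caQTLs and have modest significance.

6. She should sum each motif's deltas over each set's caQTLs. Positive totals suggest opening, and negative totals suggest closing.

The benefit has not been established across tissues or against matched pooling like hers, so she should compare both lists. For each new hit, the affected regions should be preferentially open in cells expressing a candidate factor. Neither analysis recovers caQTLs missed in bulk, and calling a protein a regulator needs binding or perturbation evidence.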